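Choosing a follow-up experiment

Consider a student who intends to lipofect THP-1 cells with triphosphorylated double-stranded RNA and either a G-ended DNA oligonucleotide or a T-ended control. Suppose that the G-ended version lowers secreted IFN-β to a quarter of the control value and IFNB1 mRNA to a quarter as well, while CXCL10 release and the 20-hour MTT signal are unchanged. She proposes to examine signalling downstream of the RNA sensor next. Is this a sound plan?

The plan is sound. In such cultures, a G-ended oligonucleotide can shut down global translation and reduce viability while CXCL10 secretion carries on, so CXCL10 alone is no evidence of health. The warning sign is a loss of interferon protein without a loss of its message. Here the two fall in proportion, leaving no shortfall for translation to explain, and viability has its own normal measurement. The student should proceed with the signalling experiments, and turn to transcription and mRNA stability if signalling proves intact.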